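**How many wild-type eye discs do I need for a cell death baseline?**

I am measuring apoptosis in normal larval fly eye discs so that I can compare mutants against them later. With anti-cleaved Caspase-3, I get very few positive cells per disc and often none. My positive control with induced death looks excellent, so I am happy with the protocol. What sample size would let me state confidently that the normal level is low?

**Best answer:** No sample size will settle that with this antibody alone. It can light up induced death yet overlook much of the normal kind, so your control does not validate the baseline, and more dissections would just repeat any undercount.

Put the effort into staining sibling discs with anti-cleaved Dcp-1 (Cell Signaling, Asp216; try 1:200). Keep the two antibodies apart, as both are rabbit. Add phalloidin and look directly ahead of the furrow, where a stripe of dying progenitors may show up. Don't count on seeing one. Labs get conflicting results and nobody knows why, which is why you need to check your own flies.

For a number, take maximum projections of confocal stacks and work out positive pixels over total pixels in the eye field anterior to the furrow. Use identical acquisition settings and one threshold. Verify any signal by combined *reaper*, *hid* and *grim* knockdown in progenitors, which should remove nearly all of it.

If Dcp-1 is blank too, report that neither marker detected much under your conditions. That still doesn't prove nothing dies.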